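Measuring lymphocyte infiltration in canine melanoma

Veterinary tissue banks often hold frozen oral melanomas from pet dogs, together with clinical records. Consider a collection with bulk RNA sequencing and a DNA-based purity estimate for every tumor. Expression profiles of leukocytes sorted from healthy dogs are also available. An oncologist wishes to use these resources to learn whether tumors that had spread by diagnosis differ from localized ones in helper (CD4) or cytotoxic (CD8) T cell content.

The natural approach treats each tumor's immune expression as a weighted sum of leukocyte profiles. A single fit can be deceptive, however. Least squares gives overwhelming influence to very large residuals, and the two T cell profiles are so alike that one hugely expressed gene can tip their shared signal either way. The result resembles a biological trade-off between subsets.

Begin with immune signature genes that fall as purity rises (r ≤ -0.2, P ≤ 0.05). Batch-correct melanoma and leukocyte data together, and form each reference from the median of ten or more samples. Of any cell types correlated at 0.9 or higher, keep one. Eliminate every gene ranking in the top 1% of any reference's signature values.

Next, on the linear scale, minimize Σ_g (Y_g − Σ_c f_c X_gc)² for each dog, with all f_c ≥ 0. Y_g denotes tumor expression of gene g, X_gc its reference expression in cell type c, and f_c that type's relative abundance.

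The decisive step follows. Correlate the CD4 and CD8 coefficients across dogs. If Pearson r is -0.3 or less, look to the tumors themselves, whose extreme genes may have been unremarkable in the references. Take the single most expressed signature gene left in each melanoma, strike all of these from every sample and the reference matrix, and solve again. Continue until r rises above -0.3, then use the new coefficients to compare metastatic and localized disease. Settle for a combined T cell estimate only if the correlation will not rise or the distinguishing markers are used up.

Document the deleted genes, which should be few, and the initial and final correlations. The final value merely reflects when you stopped. This rule of thumb comes from human cancers and its accuracy is unproven, so check it with subset staining, and let a confirmed inverse relationship stand. The coefficients compare dogs within this cancer, but their quotient is not a CD4:CD8 cell ratio.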